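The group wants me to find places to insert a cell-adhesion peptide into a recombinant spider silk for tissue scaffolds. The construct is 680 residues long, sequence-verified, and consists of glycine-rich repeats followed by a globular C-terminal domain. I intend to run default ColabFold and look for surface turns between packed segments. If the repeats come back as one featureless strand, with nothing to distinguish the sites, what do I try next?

A frameshift in a repetitive clone would be most people's first thought, but this sequence has been verified.

I notice that all my candidate sites lie in sequence of very low complexity. Search tools can bring back next to nothing for that sort of sequence, probably because they screen out compositionally biased matches. A model made from so little may be featureless for lack of information.

For this construct, MMseqs2 might align the terminal domain and little else. If I took the strand literally, I'd decide that any site would do, and could put the peptide in the middle of a packed sheet. If I gave up on modelling, I might overlook thousands of usable sequences.

So I'll start by tallying non-gap sequences along the chain. If the repeats are thinly covered, I'll keep them unmasked, run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits, trying 50% coverage and 20% identity first. It can deliver hundreds of times more sequences and a consistent fold, though the evidence is too slight to promise that. After confirming the gain over the repeats, I'll predict five models with eight ensemble passes. Since AlphaFold2 can invent solenoids, I'll shortlist only turns that recur across independent runs, and test several insertions at the bench.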